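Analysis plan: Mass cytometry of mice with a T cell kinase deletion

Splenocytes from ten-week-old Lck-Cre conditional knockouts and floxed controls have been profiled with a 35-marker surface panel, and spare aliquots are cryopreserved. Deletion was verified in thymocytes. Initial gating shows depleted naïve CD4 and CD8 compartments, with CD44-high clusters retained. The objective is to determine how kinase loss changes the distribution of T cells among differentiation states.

Standard differential abundance analysis assigns every cell its mouse's genotype, but rare undeleted cells can expand during lymphopenia and fill the CD44-high clusters. Surface markers cannot establish which cells these are.

Before interpreting clusters, we will sort naïve, CD62L−CD44+, and CD62L+CD44+ cells of both lineages from the spare aliquots and assay floxed and deleted alleles by genomic PCR. Populations retaining the gene will be reported as compensatory outgrowth following mutant cell loss. Only populations with confirmed deletion will inform conclusions about how kinase-deficient cells differentiate.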